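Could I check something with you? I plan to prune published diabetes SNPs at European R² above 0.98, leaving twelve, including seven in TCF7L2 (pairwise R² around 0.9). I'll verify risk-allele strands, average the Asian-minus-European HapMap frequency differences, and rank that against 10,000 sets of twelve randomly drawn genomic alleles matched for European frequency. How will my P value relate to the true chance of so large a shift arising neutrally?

At first sight it should be a fair estimate: you've pruned, checked strands and matched on frequency, and 10,000 draws give ample resolution. But that requires the random sets to vary as much as your set would under neutrality, and they contain twelve essentially independent alleles.

Do yours? Pruning at 0.98 leaves the seven TCF7L2 SNPs in, and at R² around 0.9 they are largely one signal. If that haplotype drifts, they tend to move together, and they make up seven twelfths of your average.

Roughly, suppose each SNP's frequency difference has the same variance and those seven correlate at 0.9. The variance of the sum is then proportional to 12 + (7 × 6 × 0.9), or about 50, against 12 for your random sets. Your null distribution would be about half as wide as it should be. An apparent three-standard-deviation shift, with two-sided P near 0.003, would really be about 1.5, with P near 0.14. Weaker linkage in Asians would soften this, but is unlikely to remove it.

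So for a large shift your P value will be too small, possibly by orders of magnitude. Keep one SNP per independent locus, chosen without looking at the population differences, and compare those six or fewer with matched sets of the same size. Alternatively, draw null sets containing a similarly linked block of seven.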